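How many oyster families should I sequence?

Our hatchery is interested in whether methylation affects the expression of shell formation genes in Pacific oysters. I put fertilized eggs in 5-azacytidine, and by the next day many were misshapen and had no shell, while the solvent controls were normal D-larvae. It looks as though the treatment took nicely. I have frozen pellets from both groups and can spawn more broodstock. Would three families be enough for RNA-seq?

You can't tell until you know how much methylation was lost, and it may be none. In invertebrate embryos, 5-azacytidine can cause severe defects without measurable demethylation. Related analogs are also unreliable from one species to the next.

Check DNA from your pellets, then split at least three fresh families among solvent controls, lower doses of your drug, zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (around 5 µM). The last removes most methylation in *Nematostella* without visible harm, but you must test it in oysters.

Record cleavage, gastrulation and survival, counting disorganized embryos separately from small, well-patterned larvae. Run shallow enzymatic methyl sequencing with conversion controls, divide methylated CpG calls by all CpG calls, and subtract treated from control within each family. Take the lowest dose that gives a consistent decrease and an intact body plan.

Your answer, for 80% power, is about 8(s/d)² + 2 families, with d the average decrease and s its standard deviation across families. If they are equal, that means ten. Even then, linking shell gene changes to methylation needs separate support, such as a DNMT1 knockdown.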